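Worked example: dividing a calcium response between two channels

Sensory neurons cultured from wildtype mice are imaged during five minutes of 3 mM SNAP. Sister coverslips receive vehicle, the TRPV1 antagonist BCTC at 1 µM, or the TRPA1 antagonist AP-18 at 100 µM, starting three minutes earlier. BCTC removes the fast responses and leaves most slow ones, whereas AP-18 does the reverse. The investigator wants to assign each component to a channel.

Such assignments can mislead when TRPV1 has been genetically deleted. Its absence may almost eliminate TRPA1 responses to SNAP despite a working mustard oil control, and acute blockade and sensitization are then needed to distinguish a direct role from a supporting one. That effect is sparsely documented, with mixed findings across laboratories and no comparable collapse for lidocaine or hemin. Anyone using knockouts should check counts and amplitudes with their own agonist.

Here every neuron is wildtype and had both channels available until minutes before recording. The ordinary reading therefore applies, and no rescue experiment is needed.

Set the response threshold at the first dip after the background peak in the distribution of fold changes. Classify onsets as fast or slow at about one minute, confirming the boundary from the observed latencies. For each class, compare the responding fraction and amplitude under each antagonist with vehicle, using independent cultures as replicates. The fast component, removed by BCTC, is assigned to TRPV1. The slow component, removed by AP-18, is assigned to TRPA1.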